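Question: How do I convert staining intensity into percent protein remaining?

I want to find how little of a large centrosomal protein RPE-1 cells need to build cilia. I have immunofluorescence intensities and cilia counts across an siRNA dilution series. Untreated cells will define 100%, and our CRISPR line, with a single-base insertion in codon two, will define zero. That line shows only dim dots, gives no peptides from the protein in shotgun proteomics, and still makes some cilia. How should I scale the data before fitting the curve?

Best answer: First get a zero you can trust, by deleting the whole gene in an independent line and staining it alongside your insertion line and wild type. Confirm that the deletion line lacks the transcript, and check its locus, since intended deletions sometimes turn out to be rearrangements.

Those dim dots may be protein. A message frameshifted so early can escape nonsense-mediated decay and yield up to roughly a tenth of the normal amount, probably from a later in-frame ATG. This can happen even with many out-of-frame ATGs in the way. Shotgun proteomics can miss that much protein entirely, and forcing it to quantify unidentified peaks gives only a rough upper bound. Your proposed zero could therefore shift the curve most seriously at the low end, where your answer lies.

While making the deletion, run qRT-PCR on the insertion line. Normal or raised mRNA keeps translation plausible. Work out which epitopes and domains a product of the next in-frame ATG would retain. At about 0.11 kDa per skipped codon, it could look full length on a blot. Also check whether other antibodies see the dots and whether they sit at centrosomes.

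Then stain all three lines together, in replicate. Inspect overexposed images of the cells that are normally brightest, but measure only unsaturated ones. With mean intensities M for the insertion line, N for the deletion and W for wild type, the residual fraction is (M − N)/(W − N). Scale each siRNA sample by substituting its mean for M. If M and N are indistinguishable, your original zero was fine.

Until then, subtract only independent background, such as a no-primary control, and report the remainder as possible residual protein. Describe the line as having strongly reduced expression, and do not conclude that its cilia formed without the protein. The one-tenth figure rests on a single large protein, so yours could leak more or not at all.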